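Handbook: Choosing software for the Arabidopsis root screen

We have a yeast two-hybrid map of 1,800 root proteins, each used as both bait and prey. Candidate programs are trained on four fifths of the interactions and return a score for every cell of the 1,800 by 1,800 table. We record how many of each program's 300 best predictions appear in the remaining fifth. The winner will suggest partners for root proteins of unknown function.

A full square table includes each protein paired with itself. Such pairs are often positive tens of times more frequently than others, so a program can win on homodimers while suggesting almost no partners.

1. Calculate S/N and E/[N(N−1)/2], for N proteins, S self-interactions and E interactions between different proteins. Their ratio estimates the reward for guessing self-pairs.
2. Count self-pairs in each top 300 and among its hits, because programs differ greatly in favoring them.
3. Remove self-pairs and training pairs from all candidates, and self-interactions from the withheld positives. Select a fresh 300, then recalculate precision and precision-recall area. This comparison matters most, since it measures the job we need done.
4. Judge homodimer predictions separately against random self-pairs and self-pairs ordered by training degree (number of known partners), since well-connected proteins tend to self-interact.
5. Compare the remaining predictions with ranking by the product of both proteins' degrees, which exposes reliance on hubs.

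Choose a program for partner finding only if it leads after step 3.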